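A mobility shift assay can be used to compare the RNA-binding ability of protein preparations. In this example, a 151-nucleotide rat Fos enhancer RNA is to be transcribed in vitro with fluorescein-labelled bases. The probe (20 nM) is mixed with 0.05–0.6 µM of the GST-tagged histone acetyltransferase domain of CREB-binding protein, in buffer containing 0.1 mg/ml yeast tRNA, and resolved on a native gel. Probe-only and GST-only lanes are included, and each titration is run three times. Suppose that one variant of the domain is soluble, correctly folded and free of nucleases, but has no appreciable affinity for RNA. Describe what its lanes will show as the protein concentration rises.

The probe carries fluorescein on its bases, so a protein that bound the dye could shift it without recognising RNA. That would require a complex stable enough to survive electrophoresis, formed at no more than 0.6 µM protein. Incidental contacts with the dye are generally far weaker, there is no reason to expect a fluorescein pocket in this folded domain, and the GST-only lane checks the tag. The variant's lanes will therefore look like the probe-only and GST-only lanes. Across all three titrations, the free probe will remain at the same position and essentially the same intensity from 0.05 to 0.6 µM, with no shifted band or degradation smear.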